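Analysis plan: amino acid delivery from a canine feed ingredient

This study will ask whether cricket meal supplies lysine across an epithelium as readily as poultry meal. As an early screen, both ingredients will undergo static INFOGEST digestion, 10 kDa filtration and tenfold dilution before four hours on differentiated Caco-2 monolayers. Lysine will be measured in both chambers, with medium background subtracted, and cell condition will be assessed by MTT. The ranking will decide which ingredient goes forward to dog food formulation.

Filtration will be changed to 3 kDa, and transepithelial electrical resistance (TEER) will be added. With human foods, 10 kDa filtrates at 1:10 depress Caco-2 TEER over 2–4 hours, typically with acceptable MTT. We should expect the same risk with feed meals, where it could reward an ingredient for causing leaks. Tighter filtration protects the barrier with yogurt and biscuit digests, but laboratories do not all get the same results, and these meals need their own verification.

Why the smaller cutoff helps is unsettled. It may retain small bile micelles or active enzyme fragments, or it may catch intact proteases that get past a 10 kDa membrane. The procedure is the same under any of these explanations, and comparing filters will not distinguish them.

Both meals and a water digest will be spun at 4,500 × g for 10 minutes, then passed through 3 kDa membranes at 4,000 × g for 60 minutes, all at 4°C. Lysine will be assayed before and after to establish recovery. Filtrates will go through a 0.22 µm filter and be diluted 1:10 in DMEM free of serum and phenol red.

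TEER will be taken at the start, at two hours and at four, with MTT last. Medium-only wells will receive matching washes, and any marked loss of resistance in them must be resolved first. The barrier score is (TEER at time t ÷ initial TEER) ÷ (control TEER at time t ÷ initial control TEER). A pass requires 0.80 or more at both times and at least 80% of control viability.

A preliminary plate will carry replicate wells of all three digests at both cutoffs. If water fails, the digestive fluids are the suspect, and if only a meal fails, that ingredient is. A pass at 10 kDa permits the original method, while failure at both cutoffs calls for greater dilution and another test. Otherwise we will use 3 kDa, ranking the ingredients once both pass with sufficient lysine recovered.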